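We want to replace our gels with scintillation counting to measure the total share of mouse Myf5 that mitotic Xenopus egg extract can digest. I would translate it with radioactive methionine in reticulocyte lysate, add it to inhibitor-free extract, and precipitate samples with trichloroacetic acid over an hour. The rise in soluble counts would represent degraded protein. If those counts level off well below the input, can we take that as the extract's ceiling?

Changing the detector leaves a substrate problem in place. Mitotic Xenopus extract degrades untreated reticulocyte-made Myf5 less completely than phosphatase-treated Myf5, so your plateau would understate its ability. A counter also hides the slow, hyperphosphorylated band in which the protein is stable.

Start with three shares of a single translation. Keep one untreated, and incubate the others for 30 minutes at 37°C, one with alkaline phosphatase agarose and one with plain beads. Use a gel to confirm that the enzyme collapses Myf5 to its fastest band. Spin all three through desalting columns equilibrated in 20 mM Tris-HCl, pH 7.5, which also removes free methionine that would swamp your soluble counts.

Add 2 µL of each to 18 µL of the same extract at 25°C, scaling up together if necessary. For each, calculate the degraded fraction as (soluble counts at time t − soluble counts at zero) / precipitable counts at zero. Compare plateaus and rates across repeats. Use the plain-bead sample as the reference if it departs from untreated material, and report the treated and untreated plateaus together.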